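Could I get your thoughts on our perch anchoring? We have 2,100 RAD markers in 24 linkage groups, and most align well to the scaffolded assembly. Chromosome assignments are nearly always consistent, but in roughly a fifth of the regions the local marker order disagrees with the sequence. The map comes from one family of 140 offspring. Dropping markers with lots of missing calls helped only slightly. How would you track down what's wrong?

My first suspect is the map's resolution. With 140 offspring, one recombinant represents about 0.7 cM per parent, similar to your likely marker spacing, so many neighbours cannot be ordered reliably. RAD heterozygotes miscalled as homozygotes add noise, and filtering on missingness won't remove them all.

Plot genetic against physical position for each scaffold, separately for each parent, since merging parental maps can itself scramble order. Shuffling within a few cM, or in flat regions of low recombination, is uninformative, so keep the sequence order there. Reversed blocks or jumps supported by several markers deserve attention.

For those, count crossovers under both orders. Apparent double crossovers around single markers indicate genotyping errors. Set calls below about 10 reads to missing, remove markers with multiple alignments, excessive depth or strong distortion, and drop offspring with far too many crossovers. Then bin cosegregating markers and rebuild, for example in Lep-MAP3.

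Where both parents still favour a different order, inspect the assembly. A breakpoint at a scaffold gap with few spanning pairs or long reads suggests a misjoin, which you should break. A whole reversed scaffold just needs flipping.

Anchor with ALLMAPS or Chromonomer, leaving orientation flagged as unknown where no recombination supports it. If large conflicts survive, Hi-C will help more than extra markers in the same family.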